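Dear Tomas,

A tagged fragment of the yeast protein Sup35 is meant to reveal that protein's aggregates. Yet it can also abolish the size difference between normal and mutant aggregates, possibly by recruiting helpers that split them, so a mutation that matters appears harmless.

Likewise, the dye SiR-actin is meant to outline living cells' skeletons, but even small doses can blister their surfaces, probably by holding filaments too firmly. Each marker takes part in what it reports, which brings me to your plan.

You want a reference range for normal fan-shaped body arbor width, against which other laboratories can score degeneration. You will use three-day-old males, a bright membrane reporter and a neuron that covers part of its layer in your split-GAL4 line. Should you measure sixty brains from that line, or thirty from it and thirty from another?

Your driver is the resident marker, and arbor width is what it might disturb. A split-GAL4 line can apparently truncate its neurons, although how often and why remain unknown. Sixty concordant brains could give a reference so low that real degeneration would pass as healthy.

Take the second option, preferably with no hemidriver in common, and keep the reporter and staining identical. Express widths as fractions of the layer, without pooling the lines. Check, too, whether well-described cell types are shortened in your original line. Publish the partial width as normal only if both drivers agree, and use the full extent if the second reveals it.

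Yours,
Helen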